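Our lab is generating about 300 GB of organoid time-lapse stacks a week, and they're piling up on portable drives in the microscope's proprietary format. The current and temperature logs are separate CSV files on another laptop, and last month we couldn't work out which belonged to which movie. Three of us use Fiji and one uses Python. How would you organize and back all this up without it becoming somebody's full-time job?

I'd buy one network storage box (NAS), give every experiment an ID, and automate the copying. You're making about 15 TB a year, so six 20 TB drives in RAID 6 give roughly 80 TB, or four years with headroom.

1. Create one folder per run, named something like 2025-03-14_AB_01, with raw, logs and analysis subfolders. Put that ID in both the movie and CSV filenames. Your Python user can write a desktop shortcut that creates the folders and adds a row to a shared sheet for sample, conditions and operator.
2. Sync the microscope computer and logging laptop to the same time server, and log full timestamps, so files can be matched even when someone misnames them.
3. Acquire to the local disk, then have both computers copy to the NAS nightly using robocopy or rsync, without propagating deletions. Make raw data read-only once verified.
4. Keep the proprietary originals, since they preserve the metadata. Fiji opens most through Bio-Formats, with virtual stacks for large files, and Python can use BioIO. Convert to OME-TIFF or OME-Zarr only when analysis or sharing requires it.
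5. Enable daily snapshots and back up nightly to university storage or a second NAS in another building, because RAID alone isn't a backup. Send failure alerts to two people and restore a test run every quarter.

Ask IT before buying anything. If they offer affordable, backed-up storage at this scale, use it and skip maintaining hardware. Cold cloud storage makes a good third copy, but check retrieval fees. OMERO is worthwhile mainly if your imaging facility already runs it.

Start with new experiments, then move the backlog one drive at a time, keeping each drive until two verified copies exist. For last month's orphans, compare the acquisition times inside the image metadata with the CSV times. Note the offset between the two computers' clocks before you sync them, since you'll need it to make those matches.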